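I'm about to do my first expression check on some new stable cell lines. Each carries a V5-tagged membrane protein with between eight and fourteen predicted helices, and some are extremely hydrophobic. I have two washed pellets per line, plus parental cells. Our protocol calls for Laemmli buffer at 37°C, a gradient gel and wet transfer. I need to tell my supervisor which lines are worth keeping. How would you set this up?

Keep an aliquot of every lysate at room temperature and put it on that first gel. Your protocol's 37°C sounds safe, but it can leave one very hydrophobic protein invisible while its neighbours and the loading control look perfect.

After DNase I digestion, add one volume of unwarmed 2× Laemmli buffer and split the mixture between bench and 37°C for roughly 45 minutes. Load the pairs equally, parental cells too, and expose generously. Nobody can promise the bench will win, as the evidence is narrow, so choose line by line. Discard no line because a warmed sample was blank.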